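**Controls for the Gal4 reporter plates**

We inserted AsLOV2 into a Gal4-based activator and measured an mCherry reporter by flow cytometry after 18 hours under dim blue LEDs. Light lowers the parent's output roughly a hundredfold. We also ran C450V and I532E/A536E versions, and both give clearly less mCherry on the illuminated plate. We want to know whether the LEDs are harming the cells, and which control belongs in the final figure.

Data like these arise when a reporter accumulates for hours from mutants that remain partly switchable. C450V cannot form the flavin adduct but may signal through photoreduction, while I532E/A536E only partly mimics the lit state. Either can retain a response of roughly 20-fold, so neither proves light damage.

1. Build Q513L, numbered as in full-length phototropin, as your first-choice dark control. It disrupts the glutamine that passes flavin changes to the Jα helix.
2. Repeat the 18-hour light and dark treatments with all variants, the parent and the activator lacking AsLOV2. If the old mutants respond while the insert-free activator stays flat, suspect residual switching rather than phototoxicity.
3. Compute (dark − background)/(light − background) with plain cells as background, because autofluorescence compresses ratios.
4. Put Q513L in the figure only if its ratio is near one and its mCherry resembles the dark parent's. An inactive protein would also be flat.

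Labs report mixed outcomes, and Q513L may not lock every fusion, so let this repeat decide.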